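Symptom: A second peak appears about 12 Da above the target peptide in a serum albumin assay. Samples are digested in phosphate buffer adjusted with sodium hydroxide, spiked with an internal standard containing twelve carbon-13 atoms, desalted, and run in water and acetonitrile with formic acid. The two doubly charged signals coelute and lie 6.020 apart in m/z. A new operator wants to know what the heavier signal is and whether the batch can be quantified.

Likely cause: The heavier signal is the internal standard. Twelve carbon-13 atoms add 12.040 Da, which gives the observed spacing at charge two, and a carbon-13 standard is expected to coelute with its target.

A similar pair can arise when peptides contact trimethylamine. That base can contain formaldehyde regardless of its freshness, and the resulting N-terminal Schiff base adds 12.000 Da. The remedy in that case is to treat the reagent with a primary amine before use. In this procedure, the pH is set with sodium hydroxide and no trialkylamine enters the sample or mobile phase. That source of adducts is absent, so no scavenger or additional modification search is needed.

Action: Quantify the batch normally. Extract the light and heavy ion traces, integrate both over the same retention window, and divide the light area by the heavy area. Convert the ratio to concentration with the calibration curve, applying any dilution factor. Accept the results if the routine blanks and quality control samples pass, and label the heavy peak in the processing method.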